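A Western blot band can vanish when the enzyme PNGase F strips a protein's sugars, although staining shows that the protein remains. The enzyme also alters the amino acid at each attachment point, possibly spoiling the antibody's binding site.

Likewise, a database search can miss the gene ail in Yersinia enterocolitica genomes that carry it, probably because the reference version is too different. Both methods report a shortage when they have merely failed to recognise something.

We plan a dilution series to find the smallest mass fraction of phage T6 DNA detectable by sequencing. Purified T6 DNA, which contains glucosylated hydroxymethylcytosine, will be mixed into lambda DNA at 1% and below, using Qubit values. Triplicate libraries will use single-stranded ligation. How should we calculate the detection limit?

Every fraction rests on one assay reading two chemical forms, and a poorly recognised form will be more plentiful than its label says. The dye is our antibody or database, and T6 our altered target. The limit could thus look better than it is.

In the related T4, Qubit apparently reads about threefold low, probably through dye interference. Ligation recovers that DNA fairly well, giving roughly two to three and a half times its nominal share, whereas multiple displacement amplification largely loses it.

For T6, test the suspicion. Using RNA-free stocks, divide its absorbance-to-Qubit concentration ratio by lambda's to obtain k. Before estimating the limit, convert each nominal fraction f to kf/(kf + 1 − f). If k is 3, enter 1% as about 2.9%.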